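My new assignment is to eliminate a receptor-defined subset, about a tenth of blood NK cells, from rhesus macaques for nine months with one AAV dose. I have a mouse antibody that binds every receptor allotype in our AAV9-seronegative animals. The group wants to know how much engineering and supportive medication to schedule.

Lasting depletion arises when muscle keeps secreting antibody and anti-drug antibodies fail to clear it. Heavily mutated HIV antibodies often get cleared, but mouse origin alone does not dictate that fate. I will therefore pilot intact mouse variable domains on rhesus IgG1-LS, with three miR-142 target sites, giving 3 × 10^12 AAV9 genome copies/kg intramuscularly. Grafting could weaken binding and immunosuppressants would perturb NK cells, so both wait unless anti-drug antibodies rise, serum antibody crashes, and targets rebound. The precedent is narrow, so I will confirm persistence in uninfected animals.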